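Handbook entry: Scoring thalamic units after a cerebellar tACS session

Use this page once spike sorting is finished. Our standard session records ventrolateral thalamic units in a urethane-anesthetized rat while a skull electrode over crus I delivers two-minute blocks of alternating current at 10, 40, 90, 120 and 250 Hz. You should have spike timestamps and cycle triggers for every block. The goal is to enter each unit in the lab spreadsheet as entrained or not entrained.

1. Histogram each block's spike phases θ. Units often develop two peaks 180° apart, especially at the frequencies that drive them best.
2. For every block, compute both PLV1 = |mean(exp(iθ))| and PLV2 = |mean(exp(2iθ))|. Equal, opposite peaks push PLV1, the ordinary phase-locking value, toward zero however sharp they are. Doubling the angles makes them add.
3. Mark the block as entrained when the larger score exceeds 4.2/√N, a conservative cutoff for N spikes. Going by PLV1 alone could reject some of our most tightly locked units.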